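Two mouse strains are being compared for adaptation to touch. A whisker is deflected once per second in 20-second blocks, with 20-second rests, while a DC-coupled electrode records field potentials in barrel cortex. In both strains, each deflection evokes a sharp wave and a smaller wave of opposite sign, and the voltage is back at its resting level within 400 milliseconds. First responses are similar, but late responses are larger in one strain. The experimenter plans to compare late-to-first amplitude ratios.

Let h(t) be the waveform from one deflection, scaled to equal 1 at its main peak, at time p. Let aₙ be the strength of response n, and T the stimulus spacing. If responses add, the measured peak is

yₙ = aₙ + aₙ₋₁h(p + T) + aₙ₋₂h(p + 2T) + …

Adaptation is a change in aₙ. Every other term is left over from earlier stimuli.

When the waveform outlasts the spacing, as BOLD responses do in rapid trains, those terms matter. Opposite-signed tails accumulate in late measurements, so groups with identical strengths but unequal tails yield different ratios. One must then measure the post-block undershoot and account for it.

Here, T is 1 second and h(t) is zero beyond 0.4 seconds. Thus h(p + T) and all subsequent terms vanish, leaving

yₙ = aₙ, and therefore yₙ/y₁ = aₙ/a₁.

The planned ratio measures adaptation directly. For each mouse, average across blocks, divide the mean of the last five peaks by the first, and compare strains with animals as the independent units. A higher ratio indicates less adaptation.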